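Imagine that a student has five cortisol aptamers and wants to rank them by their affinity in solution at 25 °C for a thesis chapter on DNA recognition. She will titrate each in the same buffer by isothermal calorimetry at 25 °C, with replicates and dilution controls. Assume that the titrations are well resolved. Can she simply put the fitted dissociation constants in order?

You may be tempted to send her off to repeat everything at six temperatures. Think about when that effort pays. When cortisol aptamers are tethered in a hydrogel on a transistor, the electrical response can point one way in the cool, disappear on warming, and point the other way when warmer still. An aptamer that gives no signal can still bind in solution. Someone who screens those devices at one temperature for use at another can throw out a good sequence or get the calibration backwards.

Now look at what our student wants to know. Her question is about binding in solution at 25 °C, and her instrument measures the heat of that very process at that very temperature. No gel or transistor stands between the binding and her answer, and she is making no prediction about warmer or cooler conditions.

So she should subtract the dilution heats, fit each isotherm and compare the constants with their uncertainties, treating indistinguishable values as ties. She stays at 25 °C and ranks the smallest dissociation constant first.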